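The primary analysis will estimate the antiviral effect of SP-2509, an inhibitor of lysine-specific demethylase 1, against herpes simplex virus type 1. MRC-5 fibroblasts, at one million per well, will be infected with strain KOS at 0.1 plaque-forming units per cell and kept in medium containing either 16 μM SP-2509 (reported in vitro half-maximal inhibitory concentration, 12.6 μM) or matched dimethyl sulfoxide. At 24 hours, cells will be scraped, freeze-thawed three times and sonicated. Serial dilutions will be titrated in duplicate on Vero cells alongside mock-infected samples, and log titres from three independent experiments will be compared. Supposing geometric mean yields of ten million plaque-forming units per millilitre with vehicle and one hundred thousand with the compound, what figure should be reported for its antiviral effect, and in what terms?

Let's follow a fibroblast through the day. At this multiplicity, about one cell in ten is infected initially. The rest sit in compound for hours before progeny virus reaches them, so our harvest reflects a first round of replication and part of a second.

Are those cells still fit to make virus? At 16 μM, we have to consider toxicity. For cell loss alone to explain the result, we'd need to lose roughly 90 to 99% of the cells, depending on how much the effect compounds across rounds. That would be an obviously ruined monolayer, and it is unlikely in dense, largely resting fibroblasts after only a day. Subtler stress could contribute, and titres cannot measure its share, so calling the effect selective would need viability data from uninfected cells given the same exposure. The quoted 12.6 μM cannot settle this or predict our yield, since it depends on the assay used.

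Next we follow the virus through harvest. Both arms get the same freezing and sonication, so proportional losses cancel. Some compound travels into the titration, but we'd count the treated sample at roughly a thousandfold dilution, leaving about 16 nM, far below the quoted inhibitory concentration.

Could the treated titre just be leftover inoculum? We added one hundred thousand plaque-forming units, which is a similar amount. However, virions that enter cells lose their infectivity on uncoating, and those outside decay at 37 °C. Any survivors would make us slightly understate the inhibition.

So we subtract the mean log titres, 7 minus 5, and report a 2 log10 reduction in infectious HSV-1 yield, equivalent to 100-fold or 99%, relative to vehicle. We specify 16 μM SP-2509, strain KOS, MRC-5 cells, a multiplicity of 0.1 and harvest at 24 hours, with a confidence interval from the three experiments' log differences.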